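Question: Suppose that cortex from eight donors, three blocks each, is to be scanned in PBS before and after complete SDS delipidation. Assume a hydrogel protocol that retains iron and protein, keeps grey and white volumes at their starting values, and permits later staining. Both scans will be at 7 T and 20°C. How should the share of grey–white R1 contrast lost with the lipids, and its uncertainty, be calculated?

Model answer: Iron washout would be most people's concern, but iron is stated to be retained.

Measuring a contribution by removal is risky whenever the removal alters a second property, because both effects are then counted as one. Ordinary SDS clearing does this by enlarging tissue, sometimes to triple its volume. What remains is spread more thinly, which probably exaggerates the lipid share and is the reason for rescanning after shrinkage.

That error requires a change in volume. Here both tissues keep their starting volumes, so the retained material is as concentrated in the second scan as in the first.

The ordinary paired analysis therefore applies. For each block, calculate C = R1(white) − R1(grey) from each PBS scan, and then 1 − C(after)/C(baseline). Average the three blocks within each donor, and report the mean and confidence interval across the eight donors.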